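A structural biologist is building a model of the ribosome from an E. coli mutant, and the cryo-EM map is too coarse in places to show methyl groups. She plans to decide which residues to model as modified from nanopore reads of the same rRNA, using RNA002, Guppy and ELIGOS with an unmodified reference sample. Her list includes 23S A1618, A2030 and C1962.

**Most people would model uncalled residues as unmodified. Why is that unsafe?**
In one or more wild-type strains, this analysis detects m6A2030 yet misses m6A1618, every rRNA m5C and m4Cm1402.

**Can she assume the same blind spots?**
No. Findings vary by lab, so she should check identically processed parental replicates, each downsampled to the mutant's site depth of at least 20 reads.

**When should she remove a methyl group?**
She needs a call in every parental replicate, unexplained by neighbours, and independent confirmation of its absence in the mutant. Until then, she annotates that residue's status as undetermined.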